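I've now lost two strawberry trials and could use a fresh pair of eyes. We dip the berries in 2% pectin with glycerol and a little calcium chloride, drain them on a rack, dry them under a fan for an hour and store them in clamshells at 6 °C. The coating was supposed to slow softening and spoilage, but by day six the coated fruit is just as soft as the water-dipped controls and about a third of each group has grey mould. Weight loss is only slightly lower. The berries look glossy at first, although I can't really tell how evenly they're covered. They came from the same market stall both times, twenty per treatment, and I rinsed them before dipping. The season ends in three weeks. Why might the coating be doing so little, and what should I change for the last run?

Most likely you are asking too much of plain pectin. It is a poor moisture barrier in a humid clamshell and has no real antifungal action. Grey mould also often infects strawberries at flowering, so market fruit can arrive already carrying it. Rinsing and dipping add to the risk by leaving water under the calyx.

For the last run, get berries picked that morning from a grower, sort them for equal ripeness and no bruising, and skip the rinse. Add an antifungal, such as 0.2% potassium sorbate with the pectin at about pH 4. Alternatively, use 1% chitosan in 0.5 to 1% acetic acid, which is my best bet against mould. Keep it separate from the pectin, as they clump when mixed.

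Patchy coverage is the next suspect. Today, dip a few berries in your mixture with food colouring added, and inspect them once dry. If it beads or leaves gaps, add about 0.1% Tween 80. I would also move the calcium to a second bath, dipping for two minutes in pectin and then one minute in 1% calcium chloride, which sets the coating in place and helps firm the fruit. Dry until the calyx area is no longer wet, cool before closing the lids, and store in a single layer on absorbent pads, at 2 to 4 °C if possible.

Compare undipped fruit, water-dipped fruit, the improved pectin and chitosan, with three clamshells of ten berries each and extras for firmness tests. If undipped fruit beats the water dip, wetting and handling are part of the problem. Add a calcium-only group if you need to credit any firming to the pectin itself.

Assess on days 0, 2, 4, 6 and 8, because a successful coating may buy only two or three days, which a single late reading can miss. Start this week so that you still have time to repeat the best treatment.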